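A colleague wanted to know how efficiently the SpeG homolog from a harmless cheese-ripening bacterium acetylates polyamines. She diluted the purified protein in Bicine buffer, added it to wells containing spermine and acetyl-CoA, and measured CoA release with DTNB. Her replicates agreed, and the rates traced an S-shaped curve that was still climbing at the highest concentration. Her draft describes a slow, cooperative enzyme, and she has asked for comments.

Repeat the assay with spermine present from the first enzyme dilution, and add acetyl-CoA last. SpeG binds polyamine at an allosteric site between subunits, which may ready it for catalysis. With staphylococcal SpeG, a polyamine-free start can lower apparent efficiency around a thousandfold and turn a hyperbolic spermine curve sigmoidal. Both of the draft's conclusions could therefore reflect handling.

Bring the protein to 100 µg/mL in buffer with 4 mM spermine, then prepare a 40× working stock in 0.4 mM spermine. Dilute that twentyfold into twice each final spermine concentration. Let 50 µL portions stand, extending the wait until rates level off, before adding 50 µL of 2 mM acetyl-CoA. Include the roughly 10 µM carryover in each final concentration, and keep consumption near 10%. Compare a Hill fit with one whose coefficient is fixed at 1.

Evidence across homologs is thin, and other assay conditions may contribute to the gain. Test this protein with and without the spermine treatment, changing nothing else, and state the order of addition in the revision.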